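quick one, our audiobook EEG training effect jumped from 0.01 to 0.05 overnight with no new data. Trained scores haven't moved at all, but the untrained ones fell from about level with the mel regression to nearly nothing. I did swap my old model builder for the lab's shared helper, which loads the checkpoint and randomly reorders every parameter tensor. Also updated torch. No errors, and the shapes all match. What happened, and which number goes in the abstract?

My bet is the helper, and I'd use 0.01 in the abstract once you've reproduced it. Your trained scores haven't moved, so the extra 0.04 comes from a weaker baseline and can't be credited to learning.

Your old builder presumably used the default initialization, whose small weights pass on most of the input, including the sound envelope that drives much of the EEG response to speech. Scoring near the mel regression is what I'd expect. Trained weights are typically larger, and shuffling them can destroy that information, probably by saturating units. Shuffling every tensor also puts learned gains and biases on the wrong channels, which can swamp the input and leave nearly constant features, all with valid shapes.

To check, run the old builder under the new torch on one subject, with the same folds and freshly extracted features. If the baseline returns, it's the helper. Then pass a few clips through both versions and compare each layer's variation over time, looking for where it collapses or blows up. Restoring the normalization parameters and biases to their defaults will show how much they contribute. If the activations look healthy, check that the helper sets eval mode and preprocesses audio the same way, and that you standardize features and retune the ridge penalty for each model.

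If the old builder now fails too, rerun it in your previous environment and pin those versions. The update is the less likely cause, given that the trained scores survived it.

For the final number, average about five default initializations, loading no trained weights or normalization statistics. Their early layers should roughly match a regression on the network's own input with the same time lags. Bootstrap the paired trained minus untrained difference across subjects for a 95% interval. If that includes zero, say there was no clear benefit of training. Give the mel score too, using log amplitudes.

A shuffled control is still useful for asking whether the weight distribution alone explains the score. For that, permute only the convolutional and linear weights, inspect the activations, and report it separately, since even this can lose stimulus information. Tell whoever maintains the helper what you find, since other projects may have inflated effects too.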